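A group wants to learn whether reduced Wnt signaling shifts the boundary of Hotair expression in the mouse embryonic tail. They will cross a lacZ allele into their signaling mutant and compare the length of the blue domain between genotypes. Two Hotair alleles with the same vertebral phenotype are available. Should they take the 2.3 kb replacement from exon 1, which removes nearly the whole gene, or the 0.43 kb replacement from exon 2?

A quick choice of the fuller deletion would yield staining measurements that do not represent Hotair, and a blank mutant tail might be mistaken for dependence on Wnt. The right choice follows from how each observation arises.

1. The vertebral phenotype appears when the replacement disrupts the locus. It does not require any beta-galactosidase to be made.
2. Blue color requires more. The cassette must be transcribed in the right cells, and its message must be processed and translated into active enzyme.
3. An allele can therefore meet the first requirement and miss the second. A shared phenotype cannot rank two reporters.
4. A blue boundary stands for an RNA boundary only when that particular allele tracks the endogenous transcript. The choice must rest on its staining record.
5. At Hotair, the 2.3 kb allele fails to report despite keeping the upstream sequence. The 0.43 kb allele stains the embryonic tail bud and genital tubercle, where the RNA is found.
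6. These alleles differ together in deletion size, intron 1 retention, lacZ junction and distance from the promoter. Lost regulatory elements or a construct-specific fault might explain the failure, so the thing to adopt is the whole working design. No general ban on exon 1 follows, since such replacements report at many other genes.

To run the experiment, breed signaling mutants and control littermates that each carry one copy of the exon 2 allele. Collect them around day 12.5, match their developmental stages, and stain them together, including embryos without lacZ for background. Measure from the tail tip to the front edge of the stain, and divide by tail length so that a shorter tail is not mistaken for a shifted boundary. Compare that ratio between genotypes, and confirm any shift by in situ hybridization for Hotair.

The group should start its crosses with the exon 2 allele.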